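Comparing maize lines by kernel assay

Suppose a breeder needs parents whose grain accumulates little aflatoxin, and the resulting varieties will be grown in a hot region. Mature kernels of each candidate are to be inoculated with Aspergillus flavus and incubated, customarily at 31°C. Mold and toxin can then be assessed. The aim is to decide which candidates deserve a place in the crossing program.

The customary assay cannot settle this alone, because resistance at 31°C can disappear at 35°C. Toxin in a resistant line can rise by tens of times, reaching the level of a susceptible landrace. Knowledge of this loss is confined to one Tabloncillo accession with one isolate under constant heat, so each new candidate needs its own test.

Adjust intact living kernels of every candidate and a susceptible check to 25% moisture. Inoculate with a local toxigenic isolate at about 350,000 spores per gram. Incubate three 10 g flasks per entry at 31°C, and another three at 35°C, for five days. Then quantify aflatoxin directly, since sporulation can remain low while toxin climbs.

Compare each line with its own 31°C value as well as with the check, because a failed line may still look somewhat better than a very susceptible hybrid. The hotter assay exposes a hidden failure, although its value in predicting field performance is unproven. Set aside lines that rise steeply toward the check, and advance those that remain low at 35°C while the check remains high.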